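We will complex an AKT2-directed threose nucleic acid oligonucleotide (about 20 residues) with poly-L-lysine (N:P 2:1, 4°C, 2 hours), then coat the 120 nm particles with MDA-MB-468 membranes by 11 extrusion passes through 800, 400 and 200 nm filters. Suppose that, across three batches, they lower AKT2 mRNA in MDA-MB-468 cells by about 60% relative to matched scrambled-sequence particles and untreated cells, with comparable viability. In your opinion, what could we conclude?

My first question is what the carrier does on its own. Poly-L-lysine can stress cells, and the membranes may bring along some RNA from their source cells. Cold complexation and extrusion can also change size and lose cargo on the filters. However, the scrambled particles share all of these, and viability is comparable. Lost cargo would weaken knockdown, and I see no likely route from these steps to a sequence-specific 60% fall across three batches.

Next I wonder about the oligonucleotide itself. Threose nucleic acid resists nucleases and pairs with RNA, so some could survive extraction and obstruct reverse transcription, which a scrambled sequence wouldn't do. To explain the whole effect, it would have to co-purify and block over half the AKT2 templates, usually within the amplicon or between it and the priming site. That is unlikely with washed cells, column purification and a distant, randomly primed amplicon. Spiking it into control lysate would check this if the assay spans its binding site.

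Finally, this backbone isn't expected to recruit RNase H, so I wouldn't assume that mechanism. Steric blockade can still lower mRNA through altered processing or decay after ribosome stalling.

I'd conclude that the formulation reproducibly lowers AKT2 mRNA by about 60% in these cells in a sequence-dependent way, implying functional delivery without overt toxicity. Protein knockdown would need an AKT2 blot, while any benefit or homotypic targeting from the coat would need uncoated particles and other cell types.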